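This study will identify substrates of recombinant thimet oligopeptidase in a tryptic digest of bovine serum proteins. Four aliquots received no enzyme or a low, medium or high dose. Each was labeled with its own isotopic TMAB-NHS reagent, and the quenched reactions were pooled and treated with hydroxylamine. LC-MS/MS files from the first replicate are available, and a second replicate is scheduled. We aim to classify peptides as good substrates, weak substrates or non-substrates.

Eligibility. Every peptide containing Cys, Tyr or His will be excluded from quantification, including its unmodified form. TMAB-NHS impurities can cyanylate Cys and iodinate Tyr and His to different extents in each channel. This depletes the unmodified peptide, so an unfiltered comparison could report cleavage where none occurred. Neither hydroxylamine nor normalization restores the ratios. We expect to give up about half the library.

Identification. The search will specify TMAB on N-termini and Lys and permit nontryptic C-termini. Variable modifications will be Met oxidation, Tyr/His iodination (+125.897 and +251.793 Da) and Cys cyanylation (+24.995 Da). We will verify tag counts, charges and fragments.

Classification. Cleavage will equal 1 − enzyme intensity / control intensity. Given a consistent dose trend, high-dose values of at least 60% will define good substrates, and 20–60% weak ones. Rising products will be analyzed separately.

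Controls. The second replicate will use reassigned tags. Because our batches may be unaffected, we will also label identical untreated aliquots with every tag. Only equal channels and negligible side products will justify relaxing the exclusion.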